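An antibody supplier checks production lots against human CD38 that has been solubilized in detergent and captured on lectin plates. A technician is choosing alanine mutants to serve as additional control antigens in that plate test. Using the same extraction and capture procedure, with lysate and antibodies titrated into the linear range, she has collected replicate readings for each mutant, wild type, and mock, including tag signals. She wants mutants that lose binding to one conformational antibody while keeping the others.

**1. Does she need another kind of assay before choosing?**

She does not. Confirmation on cells matters when lysate binding is used to claim that a protein's fold tolerates substitution, because solubilized and membrane-associated protein can give very different verdicts. Her controls will be used as solubilized, lectin-captured antigens. She has measured exactly that material, so the ELISA answers her question directly.

**2. How should she select the controls?**

She should calculate 100 × (mutant − mock)/(wild type − mock) for each antibody and discard mutants whose tag signal is less than about 40% of wild type. Mutants below 50% with every conformational antibody are unsuitable because their loss is general. From the remainder, she should pick those below 25% for the antibody of interest and above 75% for noncompeting antibodies, favoring mutants whose replicates sit comfortably clear of the cutoffs.

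**3. What can the specification sheet state?**

It can state that each chosen mutant selectively loses binding to the named antibody under the plate test's conditions. She can go ahead and use those mutants for lot checks.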